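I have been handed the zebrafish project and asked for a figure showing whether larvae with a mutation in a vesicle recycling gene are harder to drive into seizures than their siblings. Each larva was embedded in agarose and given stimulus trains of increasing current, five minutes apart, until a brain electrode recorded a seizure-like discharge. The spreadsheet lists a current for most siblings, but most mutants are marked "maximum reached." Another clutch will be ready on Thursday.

I could enter those mutants as having thresholds above the maximum, but that assumes the failed trains left them unchanged. In flies, weak trains can apparently protect against later seizures despite five-minute rests, and more in some genotypes than others. My mutants might have ordinary thresholds and simply gain more protection on the way up. The fly evidence is thin and may not carry over to fish, so I need a direct check.

On Thursday I will randomly divide each genotype in two. Half will get the old ladder. The others will start comfortably above the current at which responders typically seize, with the same trains, rests and maximum. All must be previously unstimulated, and I will confirm that quiet larvae still give evoked responses.

My figure will show the fraction seizing, with genotypes compared within each schedule by Fisher's exact test. Fixed thresholds predict the same final fraction wherever I start. If mutants resist both schedules, lower susceptibility is credible. If their resistance vanishes with the high start, I will suspect stimulation history and drop the censored threshold estimate.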